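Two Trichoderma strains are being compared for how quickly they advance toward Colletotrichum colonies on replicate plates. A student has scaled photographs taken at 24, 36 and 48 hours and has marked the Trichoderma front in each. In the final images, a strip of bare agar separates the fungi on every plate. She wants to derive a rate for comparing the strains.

Most people would divide distance gained by time, and here that is correct. Images mislead about colonization once Trichoderma grows beneath or thickens over another colony, which calls for whole-colony harvest and specific absolute qPCR. These fungi have not met, so the front is fully visible.

A front moving steadily at speed v lies at r = c + vt, where c is a constant. Subtracting two readings gives v = (r2 − r1)/(t2 − t1). Check that both intervals give similar speeds, calculate one overall rate per plate, and compare the strain means.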